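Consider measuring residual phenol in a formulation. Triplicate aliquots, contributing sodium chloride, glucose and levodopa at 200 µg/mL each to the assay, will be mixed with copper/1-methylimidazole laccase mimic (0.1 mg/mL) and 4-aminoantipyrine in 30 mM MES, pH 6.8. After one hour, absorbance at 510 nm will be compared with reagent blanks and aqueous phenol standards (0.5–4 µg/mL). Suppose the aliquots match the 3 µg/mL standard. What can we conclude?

If this result were wrong despite clean blanks, linear standards and agreeing triplicates, the cause would be something present only in the formulation, since neither blanks nor standards contain its other ingredients.

Sodium chloride and glucose are unlikely culprits. Neither forms a coloured coupling product, and about 3.4 mM chloride and 1.1 mM glucose should do little to the catalyst at pH 6.8.

Levodopa is different because, although it is an amino acid, it is also a catechol, just the kind of substrate that a laccase mimic oxidises. Its quinone can react with 4-aminoantipyrine or cyclise to orange-red dopachrome, which then darkens towards melanin. These products absorb at 510 nm. You have about 1 mM levodopa, whereas 3 µg/mL phenol is only 32 µM. Even allowing for dopachrome absorbing several times more weakly than the phenol dye, oxidation of roughly 10–20% of the levodopa could supply your whole signal. That is very plausible in an hour. Levodopa could also compete for the catalyst and suppress phenol's own colour, so simple subtraction may not work.

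You therefore cannot conclude that the aliquots contain 3 µg/mL phenol, or any phenol at all. Levodopa probably accounts for much or all of the colour. Run a phenol-free formulation, with and without a phenol spike, to confirm the interference, and quantify phenol after separating it from levodopa, most simply by reversed-phase HPLC.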